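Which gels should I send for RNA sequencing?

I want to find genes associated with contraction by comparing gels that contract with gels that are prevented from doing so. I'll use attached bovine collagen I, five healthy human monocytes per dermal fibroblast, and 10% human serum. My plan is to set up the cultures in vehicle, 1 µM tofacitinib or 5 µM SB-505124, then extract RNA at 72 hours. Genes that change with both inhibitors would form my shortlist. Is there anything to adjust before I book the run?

Your shortlist would treat the tofacitinib samples as inhibited gels when they had actually contracted strongly. In this coculture, 1 µM tofacitinib gives strong inhibition if it goes in at 24 hours, but not if it goes in at setup. Taking the overlap as planned could discard the very genes that follow contraction. You can't simply move both drugs, either, because SB-505124 reduces contraction when given immediately and fails to at 24 hours.

I would do it this way.

1. Run a pilot with your own cells. Give each drug at setup in one set of gels and only at 24 hours in another, with vehicle for each time. It isn't yet clear that every fibroblast donor behaves alike.
2. Measure contraction and viability at 72 hours, so that you don't end up sequencing toxicity.
3. If tofacitinib fails at both times, check that it suppressed phospho-STAT3 before concluding anything about JAK.
4. If you'd like to dose tofacitinib at both times, pilot that too, beside a single dose equal to the total. Two doses haven't been shown to match waiting.
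5. In the sequencing run, pair each drug with vehicle added on the same schedule. Record every gel's contraction just before extraction, and harvest everything at 72 hours.
6. Compare each drug with its own vehicle, and then take the overlap. State that harvest came 48 hours after tofacitinib and 72 hours after SB-505124, and treat the shared genes as associated with contraction without assuming they cause it.

I wouldn't use the early tofacitinib gels as stand-ins for untreated ones. The drug may just wear off, but it could also change monocyte differentiation or provoke compensation, and nobody has settled which.

Unless your pilot says otherwise, sequence gels given SB-505124 at setup and gels given tofacitinib at 24 hours, with their matched vehicles.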